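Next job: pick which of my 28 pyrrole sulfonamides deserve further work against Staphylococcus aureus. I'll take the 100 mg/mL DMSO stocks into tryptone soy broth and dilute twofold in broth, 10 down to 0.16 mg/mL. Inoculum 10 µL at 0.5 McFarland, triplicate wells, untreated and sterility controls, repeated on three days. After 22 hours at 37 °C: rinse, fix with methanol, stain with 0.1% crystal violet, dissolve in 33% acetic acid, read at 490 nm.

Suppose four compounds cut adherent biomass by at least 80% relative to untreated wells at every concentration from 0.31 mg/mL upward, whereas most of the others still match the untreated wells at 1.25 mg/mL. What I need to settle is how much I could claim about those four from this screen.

Your dilution series carries DMSO along with the compound, and the untreated wells don't account for that. The top wells contain about 10%, enough to suppress S. aureus by itself, and 5% could contribute too. However, your four hits already work at 0.31 mg/mL, where DMSO is only about 0.31%. Most of the other compounds leave biomass unchanged at 1.25 mg/mL, with four times as much solvent. Those wells are good evidence that DMSO cannot explain an 80% loss at the lower concentrations, although I would give the top two little weight.

The other question is what less crystal violet means. The compounds are present from inoculation, so killing the bacteria, slowing their growth and preventing attachment would all leave less material to stain. At 310 µg/mL, ordinary growth inhibition could easily account for the whole effect. That would undermine a claim of biofilm-specific action, but any of those activities is a fair reason to shortlist a compound against S. aureus.

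Take the four forward. You can claim that they reduce adherent biomass of this strain by at least 80% at nominal concentrations down to 0.31 mg/mL under these conditions, that they outperform most of the series, and that solvent does not explain the effect between 0.31 and 1.25 mg/mL. The screen does not establish an MIC, killing, selective antibiofilm activity or removal of established biofilm. Next, extend the dilutions downward with matched DMSO wells, and measure growth or viable counts alongside the stain to see whether biomass falls at concentrations that leave growth intact.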